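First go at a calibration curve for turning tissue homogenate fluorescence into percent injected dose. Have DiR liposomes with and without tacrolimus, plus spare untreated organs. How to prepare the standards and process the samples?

Spike known amounts of your injected liposomes into blank homogenate, then extract standards and samples identically. Make a curve for each organ, because recovery and background vary, and use solvent extraction so that DiR reads the same whether or not the liposomes survived.

- Weigh each whole organ, then homogenise it, or a weighed piece, in 4 mL PBS per gram. Perfuse study animals and blanks alike if possible, since residual blood carries liposomes.
- Serially dilute the dosing stock and add 10 µL to 190 µL of blank homogenate. Eight threefold steps starting at about 5% of one dose per tube, plus a blank, should cover most organs. Prepare duplicates and let them stand for 30 minutes in the dark.
- Add 10 µL PBS to 190 µL of each study homogenate so that the volumes match.
- Add 800 µL isopropanol to every tube, vortex well, shake for 15 minutes and spin at 12,000 g for 10 minutes.
- Read 150 µL of supernatant promptly in a black plate at about 740 nm excitation and 780 nm emission. Keep one gain throughout, set on the top standard.

Fit blank-subtracted signal against percent dose per tube over the linear range, weighting the fit so the high points don't dominate. Multiply each result by the total homogenate volume divided by 190 µL, and scale up if you used only part of the organ. That gives percent injected dose per organ, and dividing by organ weight gives it per gram. Dilute bright samples with blank extract.

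Compare the two formulations in one tissue first. If their slopes per dose agree within about 10%, one set of curves will serve, and otherwise each needs its own. Independent spikes should read back within about 15 to 20%.

Save some of each dosing stock and weigh syringes before and after injection. If you dose by tail vein, keep the tails too, as they reveal missed injections.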